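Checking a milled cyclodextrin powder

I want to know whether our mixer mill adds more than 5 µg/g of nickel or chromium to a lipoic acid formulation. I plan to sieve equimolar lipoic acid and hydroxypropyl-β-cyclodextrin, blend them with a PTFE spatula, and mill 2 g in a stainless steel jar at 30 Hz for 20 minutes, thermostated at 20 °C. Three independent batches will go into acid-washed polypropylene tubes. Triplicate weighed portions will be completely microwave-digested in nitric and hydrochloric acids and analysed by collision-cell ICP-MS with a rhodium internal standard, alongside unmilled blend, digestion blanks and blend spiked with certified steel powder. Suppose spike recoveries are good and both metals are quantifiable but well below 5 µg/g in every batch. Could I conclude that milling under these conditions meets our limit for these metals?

Let's follow the metal from the jar to the detector and see where we could lose it. Acid digestion works most easily on samples whose metals are already soluble, whereas a mill sheds fragments of passivated steel that can resist nitric acid alone. Here, though, we have hydrochloric acid, complete microwave digestion and a spike of actual steel powder. Good recovery therefore tests the dissolution of the right kind of material, which a solution spike would not do.

Weighing out small portions also assumes that the metal is evenly spread, and wear debris comes as particles. As a rough estimate, a steel fragment ten micrometres across weighs four nanograms, while our limit allows ten micrograms of each metal per batch. Fine debris should be well represented in each portion, especially after twenty minutes of mixing. A rare large flake could escape sampling, but consistently low results across nine portions from three batches would give us little reason to suspect one.

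Next we have the formulation itself. Lipoic acid can bind metals and may polymerise into a sticky mass when warmed, while cyclodextrin can trap small molecules. Either could matter in an extraction, but we are controlling the temperature and destroying the organic matrix. Residual carbon and chloride can create interferences at the chromium masses, which the collision cell reduces and the unmilled blend helps reveal. Any remainder would tend to raise the result, so it would hardly produce a false pass. Signal suppression could, but rhodium and spike recovery check for that.

Finally, the sieve or ingredients might contribute metal. The unmilled blend measures this background, and if the total is well below the limit, the mill's contribution must be too.

I would go ahead as planned. With those results, I am confident we could conclude that milling this formulation in this equipment, under these conditions, carries little risk of adding more than 5 µg/g of either metal.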